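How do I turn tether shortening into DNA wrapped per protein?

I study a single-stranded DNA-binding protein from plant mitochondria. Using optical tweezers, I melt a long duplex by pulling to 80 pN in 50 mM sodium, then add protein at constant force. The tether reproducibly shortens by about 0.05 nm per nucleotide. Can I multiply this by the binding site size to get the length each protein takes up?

That multiplication could assign a wrapping length to a protein that wraps nothing. After melting, the complementary strand usually hangs on, peeled and slack. If your protein couples it to the taut strand, each carries 40 pN and stretches less.

Estimate this effect with the extensible freely jointed chain:

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S).

Fit bare single-stranded DNA in your buffer, starting from contour length L = 0.565 nm/nt, persistence length p = 0.72 nm and stretch modulus S = 800 pN, with kT = 4.11 pN·nm. Complete coupling gives x(80) − x(40) ≈ 0.05 nm/nt, which is your entire signal.

The match makes coupling the leading explanation, but the evidence is indirect. To test it, attach both beads to one strand, digest the other with an exonuclease, and confirm that the bare tether fits the model. Repeat at the same force in the same buffer. If most of the shortening vanishes at comparable protein occupancy, it depended on the second strand. Assess wrapping on the single strand at several forces, since tension suppresses compaction.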